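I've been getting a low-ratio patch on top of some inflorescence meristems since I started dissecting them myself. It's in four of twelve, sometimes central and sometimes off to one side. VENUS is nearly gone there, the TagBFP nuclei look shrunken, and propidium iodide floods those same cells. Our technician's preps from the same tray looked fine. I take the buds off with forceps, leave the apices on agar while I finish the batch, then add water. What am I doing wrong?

You're most likely injuring the meristems during preparation. Propidium iodide flooding and shrunken nuclei mean dead or dying cells, and VENUS fades more readily than TagBFP as they acidify, which gives you the low ratio.

There are two likely causes:

- Drying is my first bet, because an exposed dome can suffer within minutes, even on agar. Cover each apex with water as soon as it's dissected, and keep waiting stems in a closed, humid box.
- Forceps damage is next, especially for sharply edged patches beside a removed bud. Hold the stem low down, pull buds outward and away from the dome, and remove the smallest under water. Leave any that don't block your view, and check your tips for hooks.

To tell them apart, dissect twelve more, submerging six immediately and leaving six for your usual wait, alternating as you go. Stain and image both sets. Damage only in the waiting group means drying, while damage in both points to handling. If it persists, have your technician watch you dissect and mount a few, and check that the objective never touches the dome.

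Exclude the four damaged apices entirely, since wounding can alter signalling in neighbouring cells too. A quick propidium iodide check before each full stack will save you from imaging any more.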